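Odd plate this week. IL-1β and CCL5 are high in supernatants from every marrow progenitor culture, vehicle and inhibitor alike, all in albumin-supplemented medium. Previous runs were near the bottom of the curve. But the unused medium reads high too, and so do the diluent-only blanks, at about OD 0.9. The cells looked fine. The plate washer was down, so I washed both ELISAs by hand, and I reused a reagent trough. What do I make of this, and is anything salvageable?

This is almost certainly ELISA background, because the diluent blanks never met your cells or albumin. The numbers aren't usable, even with blank subtraction, but leftover supernatant should be fine. Keep it aliquoted at −80°C.

There are three likely causes:

1. Hand washing left HRP conjugate behind. Wash five times with at least 300 µL per well, soak for 30 seconds each time, and blot hard on clean towels, especially before adding substrate.
2. The trough carried conjugate into the TMB or another reagent. This becomes the favorite if it held HRP before substrate. Use a new trough for each reagent.
3. A shared buffer or the TMB stock is contaminated. Make fresh wash buffer and diluent, and discard anything poured back from the trough.

Before spending samples, put TMB in a clean tube and some in the old trough, if you still have it. Blue in the tube means bad substrate, while blue only in the trough means carryover. Then run blanks and a short standard curve with fresh buffers and thorough washing. If blanks return to their usual level, typically below about 0.1 to 0.2, rerun the supernatants alongside unused medium. If they stay high, replace the conjugate and detection antibody and check the blocking.

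You only need to repeat the cultures if there is no supernatant left.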